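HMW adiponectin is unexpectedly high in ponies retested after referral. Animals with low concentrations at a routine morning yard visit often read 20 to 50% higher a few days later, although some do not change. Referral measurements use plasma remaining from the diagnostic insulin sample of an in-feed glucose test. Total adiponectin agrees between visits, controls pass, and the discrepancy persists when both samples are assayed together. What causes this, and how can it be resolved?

The likeliest cause is the glucose test itself. The diagnostic insulin sample is usually drawn two hours after feeding, so resting values are being compared with stimulated ones. By then the glucose meal can raise HMW adiponectin by this much with little change in total, although some ponies show no rise.

To confirm, assay samples taken immediately before and two hours after glucose in six to eight ponies, using identical tubes. If the pre-feed value is already high, investigate transport, fasting and sample handling. If the rise disappears on serial dilution, suspect assay interference.

In future, collect a separate pre-feed tube for adiponectin, after at least three hours without hay or concentrates. For existing cases, use the yard result or rebleed at rest, since a post-glucose value could hide a low resting concentration and the rise is too variable to correct.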